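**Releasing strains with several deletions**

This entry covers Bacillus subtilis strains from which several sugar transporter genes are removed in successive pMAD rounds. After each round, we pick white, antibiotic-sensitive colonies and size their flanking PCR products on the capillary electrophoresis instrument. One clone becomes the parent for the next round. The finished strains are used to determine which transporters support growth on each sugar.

1. Keep several independent, colony-purified candidates per round, with provisional stocks, because some may fail.
2. Confirm the junction using primers outside the homology arms, and confirm plasmid loss by backbone PCR. These tests cover only the native locus and the vector, however precisely the instrument sizes products.
3. **Run PCR with both primers inside the deleted sequence.** Some clones acquire the target at another locus during construction, even from a single-copy parent, and still pass step 2. An expressed copy could make a transporter seem dispensable. Avoid arms, retained coding ends and sequence shared with other transporters, which could give misleading peaks.
4. Include parental DNA and a no-template control, and amplify an unrelated locus from each candidate, because failed reactions also give flat traces.
5. Advance only clones with no internal peak and correct controls. Restreak positives and retest fresh DNA, since mixtures and contamination also produce peaks. Discard those that stay positive.
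6. Reconfirm every deletion in the final strain before measuring growth, since the conclusions depend on all of them.

Displaced copies have been only briefly described, and their frequency is unknown. Step 3 is a cheap precaution that excludes only the segment amplified.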